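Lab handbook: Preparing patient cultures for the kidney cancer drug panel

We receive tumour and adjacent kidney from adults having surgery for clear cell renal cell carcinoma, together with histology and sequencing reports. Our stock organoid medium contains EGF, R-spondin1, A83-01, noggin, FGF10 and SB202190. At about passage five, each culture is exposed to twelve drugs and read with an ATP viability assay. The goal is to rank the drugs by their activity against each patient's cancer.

Most people would expand the tissue in stock medium. However, R-spondin1 and A83-01 help stray normal epithelium grow, so the ranking could end up describing healthy kidney.

1. Omit both from the first plating, because these tumours generally grow without them. Noggin and FGF10 are also unnecessary.
2. Keep EGF at 50 ng/mL and leave the other ingredients unchanged. Although VHL loss induces EGFR ligands, most tumours still need added EGF.
3. Confirm the recipe on several patients, since mutations predict dependence poorly. Seed equal numbers of tumour and normal cells separately in stock medium and in versions lacking one factor each.
4. At two weeks, divide each organoid count by that sample's stock medium count. Drop factors whose tumour ratio stays near one with unchanged morphology. A falling normal ratio marks an omission as selective.
5. Carry the combined omissions through several passages, because factors can cover for each other.
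6. Before dosing, match histology, mutations and copy number to the parent tumour. The degree of protection in mixed cultures is unknown, so hold back any line whose VHL mutant allele fraction is falling.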